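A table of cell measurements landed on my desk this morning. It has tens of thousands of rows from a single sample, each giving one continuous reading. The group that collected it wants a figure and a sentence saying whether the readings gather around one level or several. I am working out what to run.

Ordinarily I would count bulges in a default `vioplot`, but that can fuse equal groups about 2.5 within-group standard deviations apart, even in samples this big. One bulge therefore cannot earn the word "unimodal". I will run `diptest::dip.test(x)` on unrounded readings and compare `DataVisualizations::MDplot` with a fine histogram. If p is small, I have evidence against one mode, however smooth the violin. If nothing turns up, I will write "no evidence of multimodality" and state which separations these checks detect in simulated samples of equal size.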